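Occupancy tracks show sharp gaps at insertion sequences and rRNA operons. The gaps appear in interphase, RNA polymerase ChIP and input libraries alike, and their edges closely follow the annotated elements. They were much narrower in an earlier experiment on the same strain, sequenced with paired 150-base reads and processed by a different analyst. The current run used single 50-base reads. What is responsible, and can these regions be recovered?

The gaps almost certainly come from ambiguous mapping. Insertion sequences and rRNA operons occur in near-identical copies, so 50-base reads within them cannot be placed uniquely and are often discarded. Paired 150-base reads reach further in because one mate can anchor in unique flanking DNA. Gaps in the input rule out an occupancy effect.

The analysts may also have filtered differently. To separate the two effects, trim the old first reads to 50 bases and run them unpaired through the current pipeline, alongside the intact pairs. If only the trimmed reads give wide gaps, read format is responsible. If both do, compare mapping quality cutoffs and repeat masking.

You can recover an average for each repeat family now. Realign all libraries to a reference with the repeats masked and one representative of each added back, then normalise to input. Randomly assigning multimapping reads also fills the gaps, but still gives only an average. Interpret rRNA signal cautiously, since heavy transcription makes polymerase subtraction less reliable.

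For individual copies, resequence the existing libraries with paired 150-base reads, checking insert sizes first because you will only reach about one fragment length into each repeat. Mark whatever remains as missing, rather than zero, before calling domains.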